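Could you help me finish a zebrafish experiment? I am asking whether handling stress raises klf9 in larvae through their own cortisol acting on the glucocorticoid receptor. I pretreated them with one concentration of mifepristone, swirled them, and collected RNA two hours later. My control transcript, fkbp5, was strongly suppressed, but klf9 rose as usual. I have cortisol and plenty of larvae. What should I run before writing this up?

Ordinarily one would take suppressed fkbp5 as proof of blockade, but klf9 might saturate at far less cortisol and stay fully induced by residual signaling. Your data cannot yet tell us.

Measure both transcripts at two hours across cortisol dilutions, continuing until klf9 is at baseline. Choose a dose that maximizes klf9 and covers stress-level exposure, then find a nontoxic mifepristone concentration that nearly abolishes that klf9 response. Repeat vehicle, swirling and cortisol, each with and without it. Persistent stress induction supports receptor independence only if cortisol-induced klf9 is blocked alongside.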